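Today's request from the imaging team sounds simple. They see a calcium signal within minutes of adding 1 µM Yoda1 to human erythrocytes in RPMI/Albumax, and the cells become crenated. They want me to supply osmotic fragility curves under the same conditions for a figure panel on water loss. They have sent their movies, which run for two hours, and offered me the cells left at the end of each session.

Measurable water loss in RPMI/Albumax lags hours behind calcium entry and shape change. At this dose it appears at roughly 6 hours, although cells in saline with 2 mM calcium get there within 30 minutes. The medium's lower calcium is the likely, but unproven, explanation. The two-hour leftovers will therefore probably look like controls, as will anything up to about 3 hours.

I need my own incubations at 37 °C, running to 6 and 24 hours, with 0.5- and 3-hour samples to document the lag. Every time point gets a vehicle partner from the same donor. A half-hour treatment in the calcium saline will serve as my positive control.

I will expose 10 µL portions to 250 µL of progressively diluted saline for 5 minutes, pellet them, and read released hemoglobin at 415 nm. A fitted lysis midpoint below vehicle signals dehydration.

This timing has had little replication, and small earlier losses could go unseen. I will check pellet water before we write a legend saying when the cells shrink.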